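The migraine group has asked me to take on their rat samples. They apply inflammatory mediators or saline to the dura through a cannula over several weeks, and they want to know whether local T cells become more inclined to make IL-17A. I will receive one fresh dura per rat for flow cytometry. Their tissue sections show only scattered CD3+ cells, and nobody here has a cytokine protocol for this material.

Ordinarily I would digest and then stimulate, but in mouse dura that sequence is reported to kill considerably more immune cells. With T cells this sparse, I could end up measuring a small, unrepresentative remnant.

I will try bathing the intact membrane in medium containing PMA, ionomycin and brefeldin A for four hours, leaving digestion and staining until afterwards.

The mouse evidence is slim, and thicker rat dura may behave differently. Before committing, I will process matched halves in opposite orders and compare viability, live T cell yield and IL-17A staining.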